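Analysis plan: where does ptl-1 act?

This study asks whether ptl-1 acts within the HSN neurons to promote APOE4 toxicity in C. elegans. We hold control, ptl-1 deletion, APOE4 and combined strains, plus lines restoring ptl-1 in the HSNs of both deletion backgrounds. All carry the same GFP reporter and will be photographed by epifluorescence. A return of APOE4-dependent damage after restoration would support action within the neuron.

Primary endpoint. Damage will be measured as the number of proximal axons with abnormal paths divided by the number scored. Soma size and intensity are excluded because ptl-1 deletion changes both without raising bagging. Restoring the gene might simply reverse those changes and be mistaken for restored toxicity.

Animals. All imaging cohorts will receive FUdR from mid-to-late L4. This avoids both deformation by hatched larvae and the bias of excluding bagged adults. We will image 80–100 animals per line on the third day of adulthood.

Classification. A blinded reader will examine the segment between soma and vulval muscles, having learned two normal forms from controls: a thin ventral projection, and a thicker anterior projection that turns ventrally at a right angle. Any extra turn near 90°, atypical run near 45° or anterior hook qualifies as abnormal. Neither continuity nor resemblance to a guidance error exempts an axon.

Comparisons. Chi-squared tests will compare APOE4 with control, the combined strain with APOE4, and each restored line with its parent. Restoration will be interpreted only if the first two comparisons show damage and suppression. Traced length will provide supporting evidence.

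Secondary endpoint. Blebbing, beading and absent processes or cells will be recorded blind and analyzed apart, since their occurrence at this age varies. APOE4 and the deletion both weaken fluorescence, so cell loss requires confirmation by differential interference contrast.

Functional validation. Each endpoint must approximately reproduce the genotype order for bagging in unsterilized siblings, with the deletion alone close to control. An endpoint that fails will not inform the site-of-action conclusion.

Onset. We will also image L4 and day 1 cohorts and measure soma position relative to vulva and nerve cord. Larval defects or misplaced cells would suggest a developmental origin.

Limits. The criteria are qualitative, derive from a single laboratory and relate to function across populations. Adult-onset changes will be reported as age-related axon dysmorphia, without inferring cell death.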